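Passing one stage is no guarantee of passing the next. A mosquito with malaria cysts in its gut has an established infection, but at high temperatures the parasites often fail to reach its salivary glands. Counting cysts makes too many mosquitoes seem infectious.

Stem-cell cultures can mislead in the same way. Cells bearing both standard pancreatic progenitor markers sometimes produce hardly any insulin-making descendants, possibly through faulty patterning. In both fields, an intermediate gets credited with the final achievement.

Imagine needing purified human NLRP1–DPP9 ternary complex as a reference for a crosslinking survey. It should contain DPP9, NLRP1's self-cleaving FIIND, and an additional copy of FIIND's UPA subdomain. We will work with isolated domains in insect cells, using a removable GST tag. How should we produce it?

The tempting intermediate here is cleaved FIIND bound to DPP9. Accept that as the product, and the reference may lack every contact made by the additional UPA.

Cutting, it turns out, need not bring separation. FIIND can remain tightly assembled and release too little UPA. Pull-down and gel filtration look successful, but the weak pair dissociates during light-scattering analysis (SEC–MALS), leaving DPP9 dimer.

Use three viruses, encoding GST–FIIND, DPP9 and SUMO–UPA. Attach SUMO directly to residue 1213, so that its removal exposes the native end. Experience differs among laboratories, so verify the need with a control lacking SUMO–UPA. The reference should contain a species of 250–265 kDa, against roughly 200 for DPP9 alone.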